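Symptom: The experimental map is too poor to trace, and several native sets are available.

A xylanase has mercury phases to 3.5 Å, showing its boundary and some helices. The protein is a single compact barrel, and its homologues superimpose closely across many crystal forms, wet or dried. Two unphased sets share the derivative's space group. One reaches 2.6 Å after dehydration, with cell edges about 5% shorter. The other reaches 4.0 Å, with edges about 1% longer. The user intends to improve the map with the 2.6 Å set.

Action: Go ahead with cross-crystal averaging against the 2.6 Å set.

A strongly shrunken crystal is a risky first partner when the protein has domains that can move and the map is too crude to give each its own mask and operator. One rigid operator then superimposes unlike density, and it is safer to start with a closer cell. This xylanase, however, is one rigid barrel. Shrinkage should mainly remove solvent and shift the whole molecule, which one operator can describe. The large cell change is therefore an advantage, because it supplies more independent information, and this crystal also has the better resolution.

Improve the mercury map by density modification and mask the barrel. Check that indexing is consistent, and give DMMULTI the partner's amplitudes and sigmas. Start from the same orientation and position relative to the symmetry axes, and refine the operator. If it does not converge, locate the barrel by molecular replacement with its cut-out density. Extend the phases gradually to 2.6 Å, build, and confirm the model with Rfree.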